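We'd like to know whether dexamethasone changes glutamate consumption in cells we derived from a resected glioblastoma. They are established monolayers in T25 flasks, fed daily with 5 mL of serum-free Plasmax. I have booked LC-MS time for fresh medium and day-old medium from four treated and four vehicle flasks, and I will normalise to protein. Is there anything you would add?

Add collections at 0.5, 1, 2, 3 and 6 hours, plus cell-free flasks. Your cells may strip out Plasmax's roughly 100 µM glutamate by hour 3 and have almost none for the next 21 hours. Both groups would then show identical daily consumption, equal to the supply, even if dexamethasone accelerated uptake. Compare the initial straight declines instead, corrected for cell-free drift. Multiply each fall in µM/hour by the volume in mL, then divide by mg protein for nmol/hour/mg. Findings elsewhere are mixed, so confirm the timing in one vehicle flask first.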